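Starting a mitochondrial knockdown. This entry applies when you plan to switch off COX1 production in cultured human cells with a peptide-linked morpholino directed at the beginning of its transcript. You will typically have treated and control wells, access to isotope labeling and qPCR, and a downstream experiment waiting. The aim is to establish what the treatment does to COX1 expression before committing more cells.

1. Assay synthesis and mRNA independently at 24 hours, using [35S]methionine with emetine and RT-qPCR after DNase. In one human line, the 5′ blocker sharply reduces COX1 mRNA too, so assuming constant RNA can mislead you.
2. Run internal-site (181–199) and peptide-only controls with equal Endo-Porter, to reveal general effects of treatment.
3. Amplify outside the binding sites and include nuclear and untargeted mitochondrial references, to distinguish selective from general loss.
4. Test thiamphenicol locally, with and without blocker, before adopting it. Inhibitor findings vary among labs, and a drug that spares the RNA doesn't discredit the morpholino.

Why does the message disappear? Poor translation is one proposal, and fits the internal oligo sparing both synthesis and RNA. But that oligo also binds elsewhere, so 5′ binding might instead disturb processing or dislodge a protective protein. The question is unsettled, and these steps apply either way.

Retitrate if synthesis persists, and investigate toxicity and mitochondrial DNA if other RNAs fall. Otherwise continue, recording any COX1 depletion without naming a mechanism.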